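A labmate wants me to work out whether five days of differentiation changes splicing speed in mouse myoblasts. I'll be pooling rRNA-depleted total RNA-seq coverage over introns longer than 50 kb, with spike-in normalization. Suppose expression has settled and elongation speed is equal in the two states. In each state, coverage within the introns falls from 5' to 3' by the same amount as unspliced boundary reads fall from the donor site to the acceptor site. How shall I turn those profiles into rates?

I can use the standard nascent interpretation. Excised introns complicate a slope when they are degraded slowly enough to offset the gradient left by moving polymerases, which is a concern with flat or rising total RNA profiles. These long mouse introns decline in both states, and by as much as the boundary reads, which cannot come from excised introns. Lariats therefore aren't shaping my slopes.

For each state I'll fit S(x) = F × [(L − x)/v + 1/ks], where L − x is distance to the intron's 3' end, F is initiation rate, v is elongation speed and ks is splicing rate. I'll align the same introns at their 3' ends in both pools.

The steepness gives F/v, so with equal speeds its fold change is the initiation change. The height at the 3' end gives F/ks. Dividing steepness by that height removes F and leaves ks/v.

I'll compare this quotient across biological replicates, and report an increase after differentiation as faster splicing in the pooled introns and a decrease as slower splicing.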